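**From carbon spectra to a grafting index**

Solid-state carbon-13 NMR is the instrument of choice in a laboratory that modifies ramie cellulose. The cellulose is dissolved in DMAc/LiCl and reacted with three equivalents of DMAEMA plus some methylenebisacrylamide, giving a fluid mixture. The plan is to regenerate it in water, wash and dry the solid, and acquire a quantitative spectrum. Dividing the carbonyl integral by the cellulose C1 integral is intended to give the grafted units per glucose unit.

A carbonyl integral counts polymer in the rotor whether or not it is attached to cellulose. Let G represent grafted carbonyls, M those in crosslinked microgel, F those in free chains, and C the glucose units. The crude ratio is (G + M + F)/C.

Washing removes most of F. Microgel is insoluble and becomes encased during regeneration, leaving (G + M)/C. Grafting is therefore overstated by a factor of 1 + M/G, which can exceed ten and varies between reactions.

It follows that M must be removed physically while the cellulose is dissolved. The particles measure some 30 µm, so dilute fivefold with DMAc/LiCl (6.6 wt% salt), sediment them at 1,450 × g for 10 minutes, and filter the liquid at 10–16 µm. Then regenerate, wash for five days, vacuum-dry and measure. Weigh the washed, dried pellet separately and confirm that it lacks a C1 signal.

The ratio now approaches G/C, although fine gel and trapped chains may persist. The expected bias is inferred from infrared measurements, so check it by NMR on an unseparated portion.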